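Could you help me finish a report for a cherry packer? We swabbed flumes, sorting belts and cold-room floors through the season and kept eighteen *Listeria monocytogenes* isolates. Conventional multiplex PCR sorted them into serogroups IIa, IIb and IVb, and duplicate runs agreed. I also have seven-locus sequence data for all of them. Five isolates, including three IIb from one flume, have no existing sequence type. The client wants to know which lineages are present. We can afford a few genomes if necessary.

Concentrate on the five unmatched isolates, particularly those from the flume. The usual conversion would make every IIb isolate lineage I, but the IIb target, ORF2819, is also found in some lineage III strains. That lineage can make up a substantial share of a fruit packinghouse's isolates, so you could omit a major group from your report. Duplicate runs will agree whichever lineage carries the target.

1. Clear the thirteen recognized isolates first. Where the ST has an established lineage, use it without further analysis.
2. Find the nearest known profiles for the other five. Six alleles shared with a member of an established clonal complex put an isolate in that complex, and normally in its lineage. Profiles at least two loci away from all known STs are singletons and require a phylogeny.
3. Join each unresolved isolate's seven gene sequences end to end, keeping the order consistent. Align them with equivalent sequences from lineages I, II, III and IV, then construct a neighbor-joining tree with bootstrap support. Include all four, since an isolate cannot cluster with references you have left out.
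4. Accept placements that fall clearly within one reference group. Spend your genome budget on isolates with weak support or conflicting loci, and place those using core-genome MLST allele differences.
5. Cross-check against the PCR, giving the phylogeny priority. If a flume isolate falls in lineage III, write "lineage III, PCR serogroup IIb," and do not translate that into a serotype.
6. In any interim report, describe unplaced IIb isolates as having a novel ST and an unconfirmed lineage, with I or III possible.

Avoid telling the client that new types must be lineage III. Most IIb isolates do belong to lineage I, and the evidence for the exception is too limited to predict its frequency at this facility.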